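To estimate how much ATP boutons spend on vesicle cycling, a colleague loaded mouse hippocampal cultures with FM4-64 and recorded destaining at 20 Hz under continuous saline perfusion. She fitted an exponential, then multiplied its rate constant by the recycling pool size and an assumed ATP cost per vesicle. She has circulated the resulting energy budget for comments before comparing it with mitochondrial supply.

Repeat the recordings with about 1 mM Captisol, a dye scavenger, in the perfusate throughout stimulation as well as the wash and baseline. Saline carries off only FM4-64 that has already left the membrane, so a vesicle can fuse, cost ATP and return still labeled. If each fusion sheds half its dye, the budget comes out about twofold low.

Evidence varies between laboratories, so compare the new traces with the old and confirm that rapidly dissociating FM2-10, also with Captisol, unloads no faster. Otherwise, improve clearance before recalculating ATP demand.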